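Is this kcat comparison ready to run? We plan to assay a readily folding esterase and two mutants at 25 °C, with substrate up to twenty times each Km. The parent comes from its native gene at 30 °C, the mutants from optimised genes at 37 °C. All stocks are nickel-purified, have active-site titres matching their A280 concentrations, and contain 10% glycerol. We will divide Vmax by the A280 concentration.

Best answer: People will ask about saturation, but twenty times Km is ample.

More interesting is that you let total material stand for working material across differently made batches. That misleads when something else swells the total, as when sulfur stuck to a gold support is counted as grafted onto its polymer coating. With an awkward folder like enterokinase, codon usage and expression temperature can shift apparent kcat severalfold despite affinity purification, probably because A280 includes impaired molecules. There, variants need the same gene background and temperature.

For that error to arise, however, some of the protein has to be idle. Your titres match your A280 values, so working sites account for essentially everything in each tube. Go ahead with these stocks, fit the curves, and divide each Vmax by its A280 concentration as planned.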